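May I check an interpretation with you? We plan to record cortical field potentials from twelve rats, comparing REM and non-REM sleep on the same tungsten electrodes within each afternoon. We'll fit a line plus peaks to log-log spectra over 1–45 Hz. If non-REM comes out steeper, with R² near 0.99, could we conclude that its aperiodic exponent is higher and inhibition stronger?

Most reviewers would ask about electrode placement, but both states share the same electrodes.

I'm more concerned that the background's form is assumed. A fit with a missing component stretches its other components over the gap, often very neatly. In brain spectroscopy, leaving large molecules out of the model can broaden the fitted signal of the transmitter GABA, probably inflating it despite tidy residuals.

If your spectra bend, spurious peaks can cover the curvature and preserve R², while a lower bend in non-REM would steepen the line. You could then claim stronger inhibition with no exponent change at all.

In human intracranial sleep, allowing for this knee appears to leave N2, N3 and REM with nearly equal exponents, and the stage effect lies in knee frequency. For rats, that is only a suspicion. Fit log10 P = b − log10(k + f^χ) too, and compare BIC within each state. If the knee is supported and within range, make its frequency, k^(1/χ), primary. If it falls while χ stays within a preset equivalence margin, report a knee shift.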